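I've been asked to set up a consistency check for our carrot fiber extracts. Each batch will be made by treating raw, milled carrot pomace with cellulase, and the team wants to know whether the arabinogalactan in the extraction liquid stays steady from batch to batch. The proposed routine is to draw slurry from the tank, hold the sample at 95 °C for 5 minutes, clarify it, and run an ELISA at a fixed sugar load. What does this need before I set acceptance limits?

I should compare heated and chilled portions of our own slurry before adopting that routine. The same heating markedly cuts soluble arabinogalactan and rhamnogalacturonan-I signals from raw switchgrass and corn stover in plain buffer. I suspect the glycans precipitate along with attached proteins. Carrot with cellulase is a different system and need not follow suit, but if it does, identically heated batches could agree nicely on a signal that misrepresents the tank.

I'll split duplicate digests, give half 5 minutes at 95 °C, and chill the remainder. Then I'll clarify them and probe equal sugar loads with one antibody for each glycan.

If heat costs signal, I'll see whether 5 minutes on ice, a cold spin and freezing will do instead. That leaves intact cellulase with a chance to act while plates dry, so I'll add it to a clarified enzyme-free control right before coating and require both signals to hold steady.

I'll set limits from heated samples if the halves agree, and otherwise from chilled samples once that enzyme check passes, with controls treated identically.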